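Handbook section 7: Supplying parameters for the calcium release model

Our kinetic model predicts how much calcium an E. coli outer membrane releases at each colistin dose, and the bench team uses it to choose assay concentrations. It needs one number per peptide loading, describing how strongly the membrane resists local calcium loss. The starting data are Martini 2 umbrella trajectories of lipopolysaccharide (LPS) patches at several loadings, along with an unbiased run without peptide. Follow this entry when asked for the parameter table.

Establish which windows are mobile before fitting anything. Removing calcium can freeze the sugars, ions and water of the headgroup region, and higher loadings freeze after less removal. Such windows can look converged, yet give the kinetic model a backward dose response.

1. Put all runs on the coordinate ξ = N/(πr²), with N the smoothly switched calcium count in a membrane-spanning cylinder. A radius near 1.2 nm covers a small aggregate. Track phosphates too, because they tend to leave with calcium.

2. Make separate time-averaged lateral density maps of calcium, LPS core and headgroup water for every window. Use equal durations, since averaging time affects blur. Frozen beads leave sharp spots. Give water the most weight, because LPS is always slow.

3. Calculate RMSF = √⟨|x − ⟨x⟩|²⟩ from each lipid A phosphate's position x over that interval. Plot the mean against ξ for each loading to put a number on mobility.

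4. Mark each loading's onset, where maps sharpen and RMSF falls relative to the unbiased, peptide-free run. Compare early and late blocks, because freezing may develop partway through.

5. Build the profiles with frozen ranges shaded. Fit F = k(ξ − ξ₀)² + c near each minimum. The preferred density is ξ₀, and lower k means easier displacement.

6. Release k values only from a range where all loadings are mobile, since the kinetic model will treat any difference as calcium binding. If there is no such range, or k rises with freezing, state that the effects are inseparable and withhold the table.

7. Test the trend's direction in atomistic runs with and without peptide, applying the same checks. Excluding frozen windows is only a precaution, and the evidence covers one membrane composition. The freezing is a suspected artifact, but polymyxins also order real LPS.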